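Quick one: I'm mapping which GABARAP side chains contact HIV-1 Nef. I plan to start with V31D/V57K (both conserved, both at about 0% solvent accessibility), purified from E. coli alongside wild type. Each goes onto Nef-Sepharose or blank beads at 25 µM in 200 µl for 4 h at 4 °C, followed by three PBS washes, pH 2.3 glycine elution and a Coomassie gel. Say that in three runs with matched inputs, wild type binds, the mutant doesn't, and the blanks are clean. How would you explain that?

Let's ask what differs between our two proteins besides a possible Nef contact. At about 0% accessibility, both valines are packed inside GABARAP, where Nef could hardly touch them without a rearrangement. We are replacing each with a charge. Burying one typically costs several kcal/mol, while a small domain's entire folding stability is roughly 5 to 10 kcal/mol. Two could easily unfold it or distort its hydrophobic binding pockets, and an Asp–Lys salt bridge is unlikely to repay that cost.

Would our controls cancel this difference? Matched Coomassie inputs show equal amounts of polypeptide, whether folded or not. Clean blanks exclude sticking to Sepharose, and even soluble purification doesn't establish a native fold.

So we would most likely be seeing a misfolded mutant that has lost its binding surface. The result supports direct binding of wild type to Nef, but doesn't identify V31 or V57 as contacts. We can check the mutant against wild type by circular dichroism with a thermal melt and gel filtration, or ideally by HSQC NMR. For mapping, we should start with single substitutions at accessible positions around the pockets, such as Y49A or L50A, and confirm that each stays folded.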